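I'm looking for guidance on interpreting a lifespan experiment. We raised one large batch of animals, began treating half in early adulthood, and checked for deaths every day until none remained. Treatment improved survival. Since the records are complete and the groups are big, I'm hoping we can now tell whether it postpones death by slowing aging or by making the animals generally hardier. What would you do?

Most people would test the two terms of a Gompertz model, a·exp(bt), and let significance pick the explanation. That choice may not survive a new batch. Slope and baseline estimates offset one another, so modest changes in early deaths can move the apparent benefit between them. Big groups tighten your intervals without revealing how much batches differ.

Claim longer survival now, supported by Kaplan–Meier curves and a Cox hazard ratio. Fit both Gompertz parameters per arm from the first treatment day, and offer a and the doubling time, ln(2)/b, with intervals, purely as a summary of these animals.

Then put your effort into an independent repeat. Estimate the treatment's slope change and its standard error within each batch, and compute z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²). Do this for log baseline too. Choose an explanation only when the same change, of about the same size, appears again. A nonsignificant parameter is not thereby unchanged.

This problem has been documented only narrowly, in mice, and repeating is how you find out whether your system shares it.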